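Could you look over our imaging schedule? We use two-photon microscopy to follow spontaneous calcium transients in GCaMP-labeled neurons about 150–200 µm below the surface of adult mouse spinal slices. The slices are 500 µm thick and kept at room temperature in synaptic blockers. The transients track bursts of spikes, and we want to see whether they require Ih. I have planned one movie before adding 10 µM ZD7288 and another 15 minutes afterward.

Your focal plane sits well inside a thick, cool slice, where this drug may take 70–90 minutes to suppress Ih almost fully. That delay applies whether you detect activity with light or with an electrode. A movie at 15 minutes could show healthy bursting in cells that would eventually stop.

Take a five-minute control movie, perfuse ZD7288 for 90 minutes with the synaptic blockers still present, and acquire the test movie during minutes 85–90. Close the shutter between movies, then compare event rates in the same cells. Give vehicle slices identical timing and illumination so that bleaching or deterioration does not pass for inhibition.

The suggested wait comes from sparse data, so check it if you can patch on this rig. At your imaging depth, temperature and flow, repeatedly step from −60 to −130 mV for 1.5 seconds. Measure Ih as steady-state minus instantaneous current, and schedule the movie for when its loss levels off near completion. Lost transients will support Ih dependence, though prolonged ZD7288 can have other actions.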